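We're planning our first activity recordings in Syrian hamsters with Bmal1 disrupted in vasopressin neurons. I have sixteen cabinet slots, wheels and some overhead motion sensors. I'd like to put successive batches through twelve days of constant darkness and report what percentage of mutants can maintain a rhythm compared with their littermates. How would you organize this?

Book longer slots, even if that slows the batches. Your question concerns persistence, and twelve days could miss a late decline. In one mouse line lacking Bmal1 in these neurons, the majority stop showing a wheel rhythm after about 10 to 20 days without light. Most nevertheless appear weakly rhythmic on home-cage sensors, a discrepancy that could come from the assay or from cohorts and scoring. The mouse findings are not consistent across laboratories, and you will need to see for yourself whether hamsters follow them.

1. Put both genotypes in every batch, with identical lighting beforehand.
2. Assign wheels at random to half of each genotype, and monitor motion in all cages.
3. Allow five weeks of darkness for this first characterization.
4. Run periodograms on the first and last 7 and 14 days, and inspect the actograms for fading.
5. Verify that controls are rhythmic and mutants run enough to assess.

Compare genotypes within each assay and window. If wheel rhythms vanish while wheel-free mutants keep cycling, publish both percentages.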